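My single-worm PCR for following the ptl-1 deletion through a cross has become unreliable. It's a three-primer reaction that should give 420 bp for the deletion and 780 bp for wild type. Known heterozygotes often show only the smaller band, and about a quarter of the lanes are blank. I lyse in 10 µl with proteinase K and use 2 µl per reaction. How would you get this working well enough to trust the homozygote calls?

Split it into two reactions, one per allele. The 420 bp product is probably outcompeting the 780, making heterozygotes look homozygous, while the blanks suggest inconsistent lysis.

1. Run each primer pair separately on eight known heterozygotes. If the 780 returns, it was competition. If both reactions fail for the same worm, suspect the lysate.
2. Check under the scope that each worm enters the buffer, carrying minimal bacteria. Use fresh proteinase K at 0.1 to 0.2 mg/ml, freeze at −80°C for 10 minutes, then incubate at 60°C for an hour and 95°C for 15 minutes, since surviving protease destroys Taq.
3. Use 1 to 2 µl of lysate per 25 µl reaction, with 35 cycles and a one-minute extension.
4. If the 780 remains weak, run an annealing gradient from 54 to 64°C. Failing that, design a roughly 300 bp wild-type product with a primer inside the deletion.

Include N2, heterozygote, deletion and no-template controls in every run. Call a homozygote only when its deletion reaction works, its wild-type reaction is negative, and the heterozygote control gives both bands. Let mothers lay before lysing them, then confirm each candidate line on eight to twelve progeny, including any lines you've already called.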